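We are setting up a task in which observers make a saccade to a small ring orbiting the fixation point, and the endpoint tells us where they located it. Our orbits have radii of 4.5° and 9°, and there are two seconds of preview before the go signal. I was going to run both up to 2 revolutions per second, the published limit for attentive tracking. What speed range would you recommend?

Stay far below that limit. Saccades land well inside the orbit at speeds attention handles comfortably, and your preview will not prevent it.

First, decide what gain, meaning amplitude over radius, you can accept. A gain of 0.85 permits about 20°/s along the path. Next, divide that speed by each circumference, 2πR, to get ceilings of 0.71 rev/s at 4.5° and 0.35 at 9°. Use 0.35 for both if rates must match. Finally, pilot speeds bracketing each ceiling without discarding short saccades, because the evidence that linear speed governs gain is still limited.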